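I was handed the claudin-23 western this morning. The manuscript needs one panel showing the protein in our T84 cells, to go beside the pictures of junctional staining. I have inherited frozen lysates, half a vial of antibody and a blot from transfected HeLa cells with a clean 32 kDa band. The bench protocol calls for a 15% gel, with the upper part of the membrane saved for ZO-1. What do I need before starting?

That upper part is where my protein may be. Endogenous claudin-23 in T84 can run near 130 kDa, probably because it stays oligomerized in SDS. The HeLa blot tells me the antibody binds, but it doesn't settle the native position. If I probe only the bottom, I could end up with a blank panel.

I'll switch to a gradient gel, check transfer from about 15 to 250 kDa and probe the membrane in one piece. ZO-1 can have its own blot.

I also need fresh lysates from a non-silencing control and two separate shRNAs, all equally confluent and mature, since differentiation raises expression. I'll trust any band that drops with both hairpins, provided the junctional staining drops too. That also checks the 130 figure, which has too little behind it to take on faith.

The legend should give the observed mass and my lysis, reduction and heating conditions. Although 130/32 suggests four subunits, I won't know the composition, so I'll claim only a knockdown-sensitive band consistent with an SDS-stable oligomer.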